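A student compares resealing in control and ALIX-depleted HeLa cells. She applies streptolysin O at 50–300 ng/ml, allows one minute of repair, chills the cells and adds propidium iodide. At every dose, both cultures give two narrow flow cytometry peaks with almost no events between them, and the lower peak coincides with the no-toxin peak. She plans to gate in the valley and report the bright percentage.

**When does a valley gate mislead?** It misleads when partly resealed cells form a shifted dim peak or an intermediate population and get counted as repaired.

**Is that happening here?** No. Even after brief repair across doses, her dim peaks match the no-toxin peak and the gap is empty, indicating all-or-none repair.

**What should she do?** She should gate in the valley and compare 100 × bright cells/total cells at each dose, alongside the no-toxin background. Labs report mixed results with this assay, so she should check her conclusion by imaging attached cells.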